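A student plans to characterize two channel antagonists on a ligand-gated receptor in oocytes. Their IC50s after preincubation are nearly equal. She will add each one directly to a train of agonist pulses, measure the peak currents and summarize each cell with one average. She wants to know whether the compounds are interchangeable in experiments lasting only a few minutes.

Potency after preincubation does not tell you what the first pulse will do. At 100 nM with 1 μM GABA on fresh wild-type RDLac, lotilaner typically boosts peak one by about 30% and cuts peak two similarly, while the comparably potent fipronil inhibits both.

**What could her average hide?** It could hide a rise followed by a fall. Only recording will tell whether her compounds and receptor share that pattern.

**What should she do instead?** She should give unexposed cells five baseline pulses at EC10 or below, confirm stability, and co-apply at least twice without preincubation. She should normalize to baseline pulse five and average each pulse across about ten cells. In separate cells, a known open-channel blocker should inhibit immediately, and an inactive enantiomer should average within about 10% of baseline.

**Why would an antagonist increase current?** Nobody knows yet. Lotilaner might occupy a current-enhancing position before moving to a site that holds the channel closed. Whatever the reason, if only one compound raises the first peak, she should not treat them as interchangeable.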